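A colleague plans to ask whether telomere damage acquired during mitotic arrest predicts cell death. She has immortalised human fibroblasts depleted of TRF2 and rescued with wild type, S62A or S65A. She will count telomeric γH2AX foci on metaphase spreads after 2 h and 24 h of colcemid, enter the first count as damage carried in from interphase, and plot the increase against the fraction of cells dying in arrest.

The plan needs untreated interphase nuclei, scored for every allele. In these fibroblasts, S62A protects telomeres in interphase yet allows metaphase foci after just 2 h of colcemid. Her table would assign that damage to interphase, and her subtraction would remove real metaphase damage from the very quantity she hopes to relate to death. A fixed spread cannot show when a focus formed.

She should count γH2AX foci at telomeres in those nuclei and in spreads after 2 h and 24 h of 100 ng/mL colcemid. Depleted cells without rescue will show that she can detect interphase damage. Undepleted cells will show the normal rise by 24 h, which overexpressed wild-type TRF2 suppresses.

Each mutant should then be compared with the wild-type rescue, nuclei against nuclei and spreads against spreads, since the two preparations resolve telomeres differently. Wherever an excess appears only in spreads, the 2 h count cannot represent interphase.

My recommendation is to proceed with these additions and plot death against the interphase, 2 h and 24 h counts separately.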